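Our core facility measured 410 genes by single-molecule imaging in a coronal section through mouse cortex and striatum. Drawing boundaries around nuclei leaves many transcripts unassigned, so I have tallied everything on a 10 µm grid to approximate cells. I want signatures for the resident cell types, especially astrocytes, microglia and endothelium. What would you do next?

I would regrid at 40 µm and use independent component analysis (ICA). Your present squares hold sparse cell fragments, so many components may represent just one gene. ICA separates overlapping sources, which lets wider squares recover even scattered types as multigene signatures.

Confirm the width on your own section as follows.

1. Make grids of 10, 20, 30, 40, 60 and 90 µm, omitting squares with under five transcripts.
2. Apply sctransform, keeping all genes, and fit about 100 FastICA components.
3. Turn each component so its most extreme weight is positive, and require kurtosis above 3.
4. Count its contributors, meaning genes for which |loading − mean| / standard deviation is at least 3.
5. Graph the shares of components with one contributor and with three or fewer against width.
6. Settle safely above the width where those shares shoot up, while preserving the anatomy you need.

Avoid optimizing kurtosis or marker purity, because both can favor nearly empty squares. Finally, merge duplicates, remove artifacts, and verify that your three cell types each show several coherent markers and a sensible map.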